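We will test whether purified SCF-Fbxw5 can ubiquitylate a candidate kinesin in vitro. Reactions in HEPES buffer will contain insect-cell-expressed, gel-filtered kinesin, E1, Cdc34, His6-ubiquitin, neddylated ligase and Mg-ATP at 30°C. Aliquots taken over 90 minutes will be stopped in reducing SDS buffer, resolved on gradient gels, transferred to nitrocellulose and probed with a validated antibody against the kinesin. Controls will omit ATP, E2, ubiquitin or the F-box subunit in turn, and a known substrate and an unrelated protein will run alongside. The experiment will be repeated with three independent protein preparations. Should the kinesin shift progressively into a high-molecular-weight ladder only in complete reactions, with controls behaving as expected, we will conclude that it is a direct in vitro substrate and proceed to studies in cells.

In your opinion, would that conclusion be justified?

Picture the kinesin as it enters the tube and spends 90 minutes at 30°C. Without microtubules, it might partly unfold or aggregate, and aggregates can run high on a gel. However, gel filtration removes those present at the start, and reducing SDS buffer disperses most that form later. The kinesin also experiences the same warmth and nucleotide in the reaction lacking ubiquitin, so aggregation alone should show up there too.

Meanwhile, it hydrolyses ATP, and we might wonder whether it starves E1. Kinesins generally turn over slowly without microtubules, and depletion would stall a ladder rather than create one. That cannot explain the progressive shift we are supposing.

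Next, the kinesin meets ubiquitin-loaded Cdc34. Could it be modified simply because an active enzyme is nearby? If so, we would expect modification without Fbxw5, or of the unrelated protein, and both possibilities are tested. Cdc34 and the ligase can also acquire chains themselves, but our validated antibody follows the kinesin, so those products should be invisible. When we stop each aliquot, SDS halts the enzymes and the reducing conditions remove thioester-linked ubiquitin, leaving stable conjugates. What reaches the membrane should therefore reflect the kinesin's state at sampling.

We should also consider what it brought from the insect cells. It may carry phosphates that help Fbxw5 recognise it, but that recognition would still be direct. A bridging protein could conceivably accompany it, although gel filtration makes this less likely and nothing here points to one. Finally, the ladder could represent chains or several single ubiquitins, and either counts as ubiquitylation. We are making no claim about linkage, degradation or what happens in a living cell.

With the controls behaving as described, the risk of a misleading ladder looks low, and I am confident the conclusion would be justified as worded. We can call the kinesin a direct in vitro substrate of SCF-Fbxw5 and go ahead with the studies in cells as planned.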